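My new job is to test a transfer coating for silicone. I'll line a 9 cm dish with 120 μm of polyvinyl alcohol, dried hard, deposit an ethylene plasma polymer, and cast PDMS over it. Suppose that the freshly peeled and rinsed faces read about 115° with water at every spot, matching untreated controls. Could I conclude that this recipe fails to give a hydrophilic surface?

A delicate film has to carry poured silicone here, so I should ask what lies under it. On a liquid, a buckled film probably needs its troughs to reach the floor, or it breaks and sinks. On PEG-400, a layer of 120 μm gives bare silicone even with a plasma recipe that works at 20–30 μm.

But sinking requires a fluid, and my underlayer is a dry solid. It supports the film everywhere, however far below the dish floor lies, so I have no reason to thin it.

I could therefore take the result at face value: this recipe leaves no hydrophilic coating exposed on the PDMS. The angles alone wouldn't tell me why. I'll prepare the dishes as planned and compare several spots on each slab with the controls.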